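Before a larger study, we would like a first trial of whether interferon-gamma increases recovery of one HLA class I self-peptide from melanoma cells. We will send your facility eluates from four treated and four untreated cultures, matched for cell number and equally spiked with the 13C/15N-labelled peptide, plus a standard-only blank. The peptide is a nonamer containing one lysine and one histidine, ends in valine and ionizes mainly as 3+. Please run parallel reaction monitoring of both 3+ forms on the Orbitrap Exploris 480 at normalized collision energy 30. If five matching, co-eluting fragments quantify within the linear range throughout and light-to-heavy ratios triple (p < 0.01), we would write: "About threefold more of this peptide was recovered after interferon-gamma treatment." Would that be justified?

The first thing to consider is whether the two forms stay distinct at 3+. A single labelled valine adds about 6 Da, giving a separation of 2 m/z, while a labelled lysine gives about 2.7. An ordinary narrow isolation window separates either pair. Any heavy standard leaking into the light channel, or unlabelled peptide contaminating the standard, would appear in your standard-only blank. With equal spikes, such a contribution would also tend to shrink a true increase rather than create one.

Fragmentation is the next concern. Collision energy conventions were largely established on tryptic peptides, whereas yours ends in valine and carries its basic residues elsewhere. It may give a less tidy ion series, and an energy of 30 may not be optimal. However, your condition of five matching, co-eluting fragments within the linear range already requires adequate fragmentation. Light and heavy forms fragment essentially alike, so a loss of efficiency cancels in the ratio.

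Interferon-gamma is likely to increase the overall peptide load, which could change ion suppression or introduce interference. The co-eluting standard experiences the same suppression, and an unrelated peptide is very unlikely to reproduce five fragments in the right proportions at the same retention time. Four separate cultures per group, with the stated significance, are reasonable for a first trial.

Finally, a standard added to eluates cannot correct for losses during HLA capture, and matching cell numbers does not distinguish more HLA per cell from preferential presentation of this peptide. Those points would matter for a claim about surface copy number or mechanism. Your sentence claims only that more peptide was recovered, which is what this design measures.

Yes, if the results meet your stated criteria, the sentence would be justified. Go ahead as planned.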